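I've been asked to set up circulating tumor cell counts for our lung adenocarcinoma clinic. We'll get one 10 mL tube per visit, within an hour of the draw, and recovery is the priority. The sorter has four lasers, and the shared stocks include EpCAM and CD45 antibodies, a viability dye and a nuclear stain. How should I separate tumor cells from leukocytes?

The easy design would let a single stain define everything I reject. But a stain reports a molecule, and that molecule may occur in places nobody considered when it became a marker. All of them then get lumped together. Yeast workers meet this with Annexin V, which labels membrane wounds but also ordinary division scars, inflating the damage count.

My inflated category would be leukocytes, and the extra members would come out of my few tumor cells. A patient with only a handful might be reported as having none. Some circulating tumor cells really are CD45-positive, possibly through uptake of leukocyte vesicles, and the share varies too much to correct afterward.

So I won't gate out or deplete on CD45. I'll combine CD3, CD14, CD16, CD19, CD20 and CD56 in one channel, keep live, nucleated, lineage-negative, EpCAM-positive cells, and only then split them by CD45. Healthy blood will give me a background for each subset.

The cocktail can't have the last word either, because tumor cells can carry CD3, CD14 or CD16. Lineage-positive, EpCAM-positive events get their own tube. I'll image them for doublets and, where possible, compare their copy-number profiles with the patient's leukocytes before counting or discarding any.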